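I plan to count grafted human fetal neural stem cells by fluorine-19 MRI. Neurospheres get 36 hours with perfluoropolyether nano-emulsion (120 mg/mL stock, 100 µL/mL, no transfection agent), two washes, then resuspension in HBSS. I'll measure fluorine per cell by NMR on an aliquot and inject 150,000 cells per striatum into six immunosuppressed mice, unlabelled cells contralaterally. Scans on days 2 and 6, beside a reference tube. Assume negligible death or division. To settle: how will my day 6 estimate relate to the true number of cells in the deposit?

My fluorine starts in the medium at about 12 mg/mL of perfluoropolyether, and most is discarded. Could leftover droplets distort the calibration? If each wash dilutes them roughly thirtyfold, a few microlitres carry well under a microgram, against roughly tens of micrograms in the cells at typical loading. Droplets trapped inside spheres would matter only if they were a large fraction and then parted from the graft, which seems unlikely over six days.

Outer cells may load more heavily than inner ones, but I only need the mean, which a well-mixed, accurately counted aliquot supplies. Cells left in the syringe or lost by reflux take their label with them, lowering the signal and true count together.

In the striatum, the polymer is not metabolised and barely dissolves. Without death or division, little should be diluted or handed to macrophages, and tissue background is negligible. At the scanner, faint edges may fall below detection, but a compact deposit should keep that loss modest.

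I therefore expect my day 6 estimate to approximate the true number in the deposit, roughly within tens of percent, and to resemble day 2, with the usual relaxation and coil corrections against the reference. That number may be below the 150,000 I loaded.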